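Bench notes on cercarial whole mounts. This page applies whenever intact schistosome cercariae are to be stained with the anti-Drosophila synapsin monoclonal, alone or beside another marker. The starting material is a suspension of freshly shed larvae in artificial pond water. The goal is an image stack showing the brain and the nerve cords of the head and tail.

Most people reach for Proteinase K to breach the tegument, but it impairs synapsin staining.

1. Fix in 4% formaldehyde for 2 hours, because this stain is established with long fixation.
2. Rinse, then give 20 minutes in 1% SDS in PBS. Omit protease, which probably digests the epitope.
3. Block, stain and inspect the nerves themselves, because digestion often removes neural tubulin signal while sparing flame cells.
4. Never answer faint nerves with extra digestion, since epitope may already be missing. The loss is unquantified, so use paired digested and undigested aliquots to gauge it.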